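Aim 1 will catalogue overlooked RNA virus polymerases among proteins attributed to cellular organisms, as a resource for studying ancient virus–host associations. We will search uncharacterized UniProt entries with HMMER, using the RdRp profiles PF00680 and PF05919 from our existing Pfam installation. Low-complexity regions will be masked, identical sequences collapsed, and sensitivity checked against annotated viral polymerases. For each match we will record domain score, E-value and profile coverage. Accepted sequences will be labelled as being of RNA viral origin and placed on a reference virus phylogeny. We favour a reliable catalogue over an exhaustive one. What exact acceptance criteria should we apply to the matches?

What could score well here without being viral? Compositional junk could, but masking handles most of it. Chance matches yield to a strict E-value. Neither step removes a real relative of the polymerase.

Do cellular genomes hold such relatives? Yes. Reverse transcriptases share the palm fold and catalytic aspartates with viral RdRps. Retrotransposons and group II introns also keep copying themselves into their hosts, and the copies diverge with age. Collapsing identical sequences therefore leaves a huge, poorly annotated pool. Even rare cross-matches could make up a sizeable share of the catalogue.

Would the planned checks notice? I doubt it. Recovering known polymerases tests only sensitivity. A small E-value argues against chance, but it does not identify the closest family. A tree containing only viruses will place a reverse transcriptase somewhere, perhaps on a long branch that looks ancient.

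Should I distrust plant mitochondrial hits too? Not for their location alone. PF05919 describes mitovirus polymerases, and mitoviruses have left real copies in plant genomes. Those belong in this resource. So I need a test of family membership, and I am fairly confident that thresholds alone won't supply it.

I would require the profile's Pfam gathering thresholds, an independent domain E-value of at most 1e-10, and at least 70% profile coverage spanning palm motifs A, B and C. These cutoffs are my judgement, and they will sacrifice decayed fragments.

Then I would add two safeguards. First, scan every candidate against all of Pfam, including the reverse transcriptase profiles PF00078 and PF07727. Accept it only if a viral RdRp profile beats every overlapping non-RdRp profile by at least 20 bits and the protein has no integrase, RNase H or intron maturase domain. Second, run known reverse transcriptases through the pipeline and tighten the margin until none passes. Only the survivors should be labelled viral and placed on the tree.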